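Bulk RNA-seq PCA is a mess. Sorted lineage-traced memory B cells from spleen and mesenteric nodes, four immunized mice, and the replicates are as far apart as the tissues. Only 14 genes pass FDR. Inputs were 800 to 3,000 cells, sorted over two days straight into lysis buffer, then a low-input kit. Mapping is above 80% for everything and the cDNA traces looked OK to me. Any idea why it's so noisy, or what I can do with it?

My best bet is uneven library complexity from low input, which good mapping and traces won't reveal. Color the PCA by cell number, genes detected, sort day and mouse.

- If it follows input or genes detected, drop clear failures and keep genes with at least 10 counts in four samples.
- If it follows mouse or day, fit ~ mouse + tissue in edgeR, which you should do anyway. Pairing absorbs day if each mouse was sorted in one session, but sorting each tissue on a separate day is uncorrectable.
- If neither, check Jchain, Xbp1 and Cd3e for contamination, and remove immunoglobulin genes.

These populations may simply be similar, so try ranked gene set testing. If you repeat, use six mice and duplicate sorts of exactly 800 cells.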